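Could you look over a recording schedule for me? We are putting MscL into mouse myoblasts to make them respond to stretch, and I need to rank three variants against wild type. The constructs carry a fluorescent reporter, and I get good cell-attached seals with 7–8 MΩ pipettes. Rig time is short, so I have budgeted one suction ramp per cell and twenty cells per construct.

Spend longer on each cell, even if you patch fewer. A single ramp often evokes only a partial response, a burst of small events whose threshold can be similar across variants. Your ranking could end up reflecting noise.

1. In a pilot, ramp to about 150 mmHg, release, wait for recovery and repeat about ten times. Watch for full responses, meaning larger, cleaner currents that end abruptly on release.
2. Fix the ramp rate, rest interval and cycle limit for all constructs, including a reporter-only control, which should show no comparable current.
3. Have a colleague label the waveforms with construct and pressure hidden, dropping any that fail to regain baseline.
4. Read the pressure at current onset and average each class separately for each myoblast. Rank the variants on full responses alone.
5. List partial thresholds, cycles to conversion and the fraction never converting alongside the ranking.

This advice rests on limited evidence from neurons, with cytoskeletal resistance as the suspected cause. Check it in myoblasts by excising some patches, whose thresholds should resemble the full ones.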